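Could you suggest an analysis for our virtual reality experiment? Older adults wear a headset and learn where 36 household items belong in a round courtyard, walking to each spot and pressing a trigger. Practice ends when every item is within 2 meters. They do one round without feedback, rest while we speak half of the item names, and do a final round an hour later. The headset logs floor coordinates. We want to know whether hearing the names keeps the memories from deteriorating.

The most important choice is to measure each final position from where that person put the item before resting. With a 2-meter allowance, someone can learn the kettle in the wrong place and never be corrected. Hearing "kettle" presumably strengthens that version.

Suppose the kettle starts 1.5 meters from its true spot and then shifts 0.8 meters at right angles to that offset. It is now 1.7 meters out, so accuracy records a loss of just 0.2 meters. Controlling for the earlier error leaves the problem in place, because that number has no direction.

Here is the plan I would register.

1. Set aside items whose pre-rest error exceeds the person's mean by over two standard deviations, as these are probably guesses. Balance the remaining named and unnamed items on that error.

2. Make drift your main outcome. It is sqrt(Δx² + Δy²), using the differences in floor coordinates between the two test rounds. Your second outcome is error, the distance from the final position to the true spot.

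3. With all items together, see whether average drift is below average error for most people. If not, the offsets could be noise in where they stopped walking, so commit to error before looking at conditions.

4. Take each person's average drift for unnamed items minus that for named items, and run a one-sample test against zero. A positive difference means that naming steadied the memories.

5. Examine lost items by fitting a mixture of a two-dimensional Gaussian and a uniform density of 1/courtyard area, combining participants if necessary. Center it first on pre-rest positions and then on true ones. Each time, compare conditions on the share of responses more likely to belong to the Gaussian.

Publish both outcomes, since drift's extra sensitivity is not firmly established. If you mainly care whether people reach the right place, or you reveal the layout between rounds, lead with error.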